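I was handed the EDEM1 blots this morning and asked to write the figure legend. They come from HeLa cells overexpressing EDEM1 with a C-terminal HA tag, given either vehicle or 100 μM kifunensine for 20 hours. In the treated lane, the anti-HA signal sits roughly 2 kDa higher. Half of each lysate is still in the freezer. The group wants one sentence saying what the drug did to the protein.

Writing "retained mannose" now could credit sugar with a polypeptide change. After long kifunensine exposure, EDEM1 can run high even without its N-glycans. Its slowly cleaved signal sequence would add around 2–4 kDa, against 0.8–3.2 kDa for mannose, so size tells me little.

I'll denature both lysates and run each with and without PNGase F, placing the digests side by side and confirming complete digestion. Whatever gap disappears belongs to N-glycans. Any remainder needs another explanation, with delayed cleavage plausible but unproven. Until then, my legend says only "migrated more slowly."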